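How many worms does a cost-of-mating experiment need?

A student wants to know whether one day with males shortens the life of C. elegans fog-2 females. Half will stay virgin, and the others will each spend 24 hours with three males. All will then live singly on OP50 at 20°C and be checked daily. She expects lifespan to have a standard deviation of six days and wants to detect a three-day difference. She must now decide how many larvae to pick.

Each larva eventually yields either an age-related death or an exclusion, so the starting number follows from the deaths needed and the chance of obtaining one.

With n deaths per group and standard deviation s, the difference between means has standard error s√(2/n). For 80% power at two-sided 5% significance, the true difference d must equal 2.8 standard errors. Solving gives n ≈ 16(s/d)², or 64 here.

Now consider what can remove a female first. Because each animal has one fate, the retained fraction is r = 1 − rupture − internal hatching − other losses.

Virgins have no embryos to hatch, so it seems enough to allow for a few drying on the plate wall. That loss can be tiny, however, while over half may rupture, extruding the intestine through the vulva. Brief mating nearly abolishes rupture, but supplies enough sperm for reproduction to outlast reliable egg laying. Expect about half of mated females to die from internal hatching. For either group, r is therefore about 0.40–0.45, far below the 0.9 or so of ordinary hermaphrodites.

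Starting N animals yields Nr deaths on average, so N = 16(s/d)²/r. Taking r = 0.40 gives 160 per group, and a cautious 0.33 gives 194. If only a fraction m of pairings succeeds, divide again by m for the mated group. A provisional 0.7 turns 160 into 229 pairings.

The same reasoning shows that the retained groups have passed through different filters. She should define rupture beforehand, log the day and cause of each loss, and tabulate causes by group. She should report lifespan as conditional on escaping rupture and hatching, then repeat the comparison counting both as deaths, since censoring may be biased.

These rates rest on limited evidence, and results elsewhere are mixed. She should check r in a pilot followed to the last death, so that late ruptures are counted.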